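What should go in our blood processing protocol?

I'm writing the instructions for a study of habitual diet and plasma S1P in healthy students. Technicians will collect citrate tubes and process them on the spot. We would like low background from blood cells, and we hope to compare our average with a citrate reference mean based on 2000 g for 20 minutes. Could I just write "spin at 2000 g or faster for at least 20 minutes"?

Best answer: Specify one prompt, moderate spin, such as 1800 g for 10 minutes, and count the platelets it leaves. Residual platelets raise S1P greatly, but open-ended spinning doesn't guarantee the lowest background. Once most are gone, settings like those you propose push healthy citrate readings slightly back up.

That ordering varies from lab to lab, so pilot it before issuing the protocol. Process half of each of several fresh draws at your setting and half at the reference setting, and measure platelets and S1P. Where many platelets persist, add a 10-minute, 15,000 g spin of the separated plasma before freezing, and repeat the pilot. Where few persist, retain the single spin regardless of which half reads higher.

For the reference comparison, put both means on the same dilution basis and multiply the reference by exp(mean(ln(new/reference))) from your pairs.

Then write: "Spin immediately at 1800 g for 10 minutes. Transfer the plasma at once. Store at −80 °C. Correct results for the 10% dilution." Insert the second spin before storage if your counts require it.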